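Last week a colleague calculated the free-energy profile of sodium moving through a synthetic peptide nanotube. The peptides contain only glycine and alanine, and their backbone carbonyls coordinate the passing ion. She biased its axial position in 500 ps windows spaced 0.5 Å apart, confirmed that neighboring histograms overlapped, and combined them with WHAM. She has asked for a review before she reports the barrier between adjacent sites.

Her choice of coordinate is appropriate, and she should proceed with the ordinary analysis.

Short windows and backbone coordination do warrant a look at the residues involved. Trouble arises when a coordinating residue carries a side chain that switches slowly between rotamers and shifts the backbone as it does so. Windows then hold arbitrary rotamer mixtures, and a real minimum can vanish despite excellent overlap. Such a system needs one restrained ion map per rotamer, followed by torsional profiles at fixed occupancies.

This tube, however, is made of glycine and alanine. Glycine has no side chain to turn, and the three staggered orientations of alanine's methyl group are equivalent. With no distinct rotamers, there is nothing to restrain or map separately.

The remaining checks are routine. She should discard the equilibration period, compare profiles from the first and second halves of the remaining data, and extend the windows if those differ. Block averaging will supply an uncertainty. She can then report the barrier from her single WHAM profile, measured from the site minimum to the intervening maximum.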